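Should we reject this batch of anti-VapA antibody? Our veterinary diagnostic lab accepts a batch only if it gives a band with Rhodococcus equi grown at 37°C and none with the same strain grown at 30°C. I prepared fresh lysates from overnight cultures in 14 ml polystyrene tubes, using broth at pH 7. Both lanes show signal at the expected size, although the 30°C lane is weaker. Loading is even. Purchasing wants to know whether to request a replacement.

Make a new negative control from cells grown entirely in glass before you judge the antibody. Your acceptance test assumes that the 30°C cells contain no detectable VapA, yet polystyrene and other plastics can induce it at that temperature. The antibody may be correctly reporting what is there.

Grow a glass starter at 30°C in brain heart infusion at about pH 7. Dilute it to an OD600 of 0.1 in loosely capped glass tubes for both temperatures, and include several of your current tubes at 30°C with matching fill and shaking. Collect at the same growth phase, check that the broth has not acidified, and blot equal loads.

If the 30°C glass lane is blank and the 37°C lane is positive, the antibody meets your criterion. If the band persists in glass, check the incubator and then pursue cross-reactivity. The vessel effect has had little independent confirmation, but your polystyrene lanes will show whether it applies to you. Put glass in the written procedure either way, since a harmless lot of tubes says little about the next delivery.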